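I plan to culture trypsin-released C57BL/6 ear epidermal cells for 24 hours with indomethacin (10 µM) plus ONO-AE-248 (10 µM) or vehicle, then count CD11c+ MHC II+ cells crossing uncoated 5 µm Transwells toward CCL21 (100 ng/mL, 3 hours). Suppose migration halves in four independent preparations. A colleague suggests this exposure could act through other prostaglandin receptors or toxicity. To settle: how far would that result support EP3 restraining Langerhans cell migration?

My first question is what else 10 µM ONO-AE-248 could reach. It is strongly EP3-selective, but this dose is far above its nanomolar affinity, so some EP2 or EP4 occupancy is possible. Those receptors raise cAMP, however, and generally promote dendritic cell migration toward CCR7 ligands. Weak activation would tend to mask inhibition, and I'd need an unexpected opposite effect to explain a halving. With indomethacin in both arms, there is also little endogenous PGE2 for the drug to displace.

Could I simply be counting fewer survivors? Langerhans cells do die in culture, but the vehicle arm shares the trypsin, indomethacin and waiting time. The agonist itself would have to kill or disable roughly half the remaining cells, which seems unlikely for a prostanoid analogue at this dose. Expressing migration as a fraction of live CD11c+ MHC II+ input would account for any loss.

So I'd take the result as good pharmacological evidence that EP3 activation restrains Langerhans cell migration toward CCL21 in culture. Losing the effect in EP3-deficient cells would confirm the receptor. Because these cultures are mostly keratinocytes, I'd stop short of claiming direct action on Langerhans cells, or restraint by endogenous PGE2 in skin.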